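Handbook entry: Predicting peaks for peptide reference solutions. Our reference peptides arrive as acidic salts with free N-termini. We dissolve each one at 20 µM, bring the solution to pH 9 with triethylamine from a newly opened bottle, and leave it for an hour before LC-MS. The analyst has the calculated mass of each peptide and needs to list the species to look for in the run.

Trialkylamines, even new or distilled, can contain aldehydes that condense with peptide N-termini.

1. List each peptide both unmodified and at +26.016 Da, because triethylamine carries acetaldehyde. Trimethylamine gives +12.000 Da and tripropylamine +40.031 Da. Calculated masses alone miss these species.
2. Add n-propylamine to the triethylamine solution at 7–9 mol% of the triethylamine. Wait 20 minutes at room temperature before adding peptide, so that it captures the aldehyde first.
3. Compare amine-free, untreated and pretreated samples, because yields in dilute amine are unmeasured and may be small. Only the untreated sample should show adduct.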